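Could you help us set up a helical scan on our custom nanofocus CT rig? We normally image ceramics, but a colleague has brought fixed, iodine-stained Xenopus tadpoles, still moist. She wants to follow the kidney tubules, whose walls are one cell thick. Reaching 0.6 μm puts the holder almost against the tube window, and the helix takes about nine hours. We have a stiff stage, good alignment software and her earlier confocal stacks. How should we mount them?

Your rig shares a problem with conventional submicron scanners: the specimen spends hours receiving radiant heat from a nearby source. Thin walls can blur or sag on a helical path too. A stiff stage cannot prevent that, and alignment cannot restore their shape.

Set each tadpole in just-melted cocoa butter inside a plastic straw about 4 mm wide, for support and moisture retention. Then wrap the straw in a few snug layers of reflective Mylar, covering the entire specimen. This is the key step, because the film reflects heat while passing most X-rays. Fasten it beyond the scanned length and check clearance along the whole helix.

After equilibration, take projections at the same angle and height several minutes apart. If features move, add layers or back away from the source.

Begin segmentation with a threshold, since the butter looks even despite its crystals. Verify walls by histology and check lumens against the confocal stacks for shrinkage.

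The size of the shielding benefit is uncertain. Test a spare wrapped and then bare, since heat damage may persist.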